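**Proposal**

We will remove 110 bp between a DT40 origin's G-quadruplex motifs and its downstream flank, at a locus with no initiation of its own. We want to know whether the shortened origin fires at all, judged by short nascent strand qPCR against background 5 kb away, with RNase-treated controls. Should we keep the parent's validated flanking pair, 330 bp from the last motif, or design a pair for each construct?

**Review**

Contaminating broken DNA is the usual worry, but your RNase controls will reveal signal that doesn't depend on RNA primers.

The deletion also changes where you sample, and a shift in sampling can distort a comparison of sizes. A pooled lung-function reference, for instance, gives surprisingly high predictions in old age, probably because its ancestry mix changes with age.

Your amplicon will move to 220 bp from the motifs and may well read higher. If you were ranking the two origins, this could favour the shorter one, and you would need matched distances. For that distortion to matter, though, the answer must depend on relative peak heights. You ask only whether a peak exists, and moving closer to a silent origin cannot create one.

Keep the validated pair. Report clear, RNase-sensitive enrichment over background as evidence that the shortened origin fires.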